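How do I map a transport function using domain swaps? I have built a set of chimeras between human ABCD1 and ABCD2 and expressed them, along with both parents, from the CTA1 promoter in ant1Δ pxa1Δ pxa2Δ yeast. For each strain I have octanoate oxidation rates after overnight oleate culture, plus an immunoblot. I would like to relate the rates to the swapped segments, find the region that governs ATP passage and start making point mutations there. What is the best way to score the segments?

Your current rates may map fatty acid preference instead of ATP passage. Cells fed oleate make oleoyl-CoA, a good substrate for ABCD2 that seems to compete with ATP. ABCD1 prefers longer chains and still gives a signal. A segment that merely improves oleoyl-CoA recognition could therefore look as though it abolishes ATP transport. Neither washing nor normalizing to your blot corrects that.

You need new rates from ethanol-grown cells, which have enough β-oxidation activity for this purpose.

Start the chimeras, parents and empty vector in selective 0.5% glucose for 24 hours or more. Then grow them overnight at 28°C in 6.7 g/L yeast nitrogen base, 1 g/L yeast extract, 25 mM potassium phosphate at pH 6, supplements and 2% ethanol. **Keep out both oleate and Tween 80**, since the detergent is itself an oleate ester.

Wash the cells into 9 g/L NaCl without glucose, at an OD600 of 1. Make a tenfold dilution in saline containing 50 mM MES at pH 6 and 10 µM [1-¹⁴C]octanoate, seal, and incubate for an hour at 28°C. Quench with perchloric acid and let NaOH absorb the CO₂ overnight. Your rate is (labelled CO₂ + acid-soluble products) / (time × cell number).

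Score segments by the gain over vector in that medium, and repeat the blots, because carbon source affects expression. If both parents rescue similarly, there may be no ATP difference to map.

Competition is an inference from whole cells, so test it with sister cultures containing oleate or, for ABCD1-like constructs, 100 µM C22:0. It predicts smaller gains.

Before mutating anything, confirm key constructs with peroxisomal ATeam, since oxidation also depends on CoA and is the only evidence so far for ABCD2. Read cells in MES with 2% glucose, correct for background, and take the active sensor's 527/475 nm ratio minus the nonbinding sensor's. Check with a cytosolic sensor that ATP outside the organelle is comparable.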